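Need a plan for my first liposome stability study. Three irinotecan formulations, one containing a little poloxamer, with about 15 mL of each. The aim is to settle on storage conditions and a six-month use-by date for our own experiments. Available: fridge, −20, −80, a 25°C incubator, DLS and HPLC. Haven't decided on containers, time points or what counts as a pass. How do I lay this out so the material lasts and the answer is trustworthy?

Make the fridge your main condition, with 25°C as a stress test. Freezing often causes fusion and leakage, and poloxamer won't reliably prevent that.

1. Sterile-filter and dispense 0.4 mL single-use aliquots into small, tightly sealed amber glass vials, using cryovials for freezing. Check that this volume covers your assays.
2. Measure three vials per formulation at day zero.
3. Pull duplicate fridge vials at 0.5, 1, 2, 3, 4.5 and 6 months, and 25°C duplicates at one week and one month.
4. Test duplicates from each freezer after one freeze-thaw, continuing to three and six months only if they pass. Freezing generally needs about 10% sucrose. Some poloxamers can make liposomes clump even then, though yours may not, so look for deposits or clouding on thawing and thirty minutes later. The whole plan uses at most 12.4 mL, leaving some spare.
5. Record appearance, pH, size, PDI, and total and free drug. Acidify HPLC samples to convert irinotecan to its lactone form, and use fresh standards.
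6. Fix pass criteria now. I'd use no precipitate, size within 10% of baseline, PDI below 0.2, drug content at 90 to 110% of baseline, and encapsulation down by no more than five points.

Compare release at the start and end too, especially with poloxamer or after freezing. Your use-by date is the last passing time point before any failure, as 25°C data can't establish six months in the fridge.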